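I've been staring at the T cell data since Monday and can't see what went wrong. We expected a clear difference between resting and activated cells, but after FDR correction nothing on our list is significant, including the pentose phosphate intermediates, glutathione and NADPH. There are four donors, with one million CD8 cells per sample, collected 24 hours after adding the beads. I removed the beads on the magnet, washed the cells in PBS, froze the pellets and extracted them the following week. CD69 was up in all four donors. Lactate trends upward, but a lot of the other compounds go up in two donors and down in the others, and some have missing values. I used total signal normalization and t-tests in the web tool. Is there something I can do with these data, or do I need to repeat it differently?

You may well be able to rescue part of this, because the analysis could be hiding the effect. Activated cells grow and accumulate metabolites, which total signal normalization cancels out, and unpaired tests let donor variation swamp the rest.

- Return to raw areas, normalize to cell count and any internal standard, log transform and run paired tests or limma with donor as a block.
- Inspect missing peaks by hand and turn off automatic imputation. Absence only in resting cells may be informative.
- Plot each donor's fold change. If the two-and-two split follows harvest day or run order, suspect handling. If whole activated samples are low, cells probably left with the beads.

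CD69 shows that activation worked, but four donors give little power after FDR correction. Report effect sizes and confidence intervals as exploratory.

For NADPH, glutathione and pentose phosphates, I would repeat it, since they change during bead removal and washing. Even the direction of an NADPH change from these pellets is provisional, as losses may differ between resting and activated samples. Use six to eight donors, 2 to 3 million cells and soluble or plate-bound stimulation, adding a 48-hour point. Spin briefly, aspirate and immediately add 100 µL of cold 40:40:20 acetonitrile:methanol:water with 0.1 M formic acid. Neutralize with ammonium bicarbonate after three minutes and run that day, quantifying NADP+ and NADPH against fresh standards. Measure cell size, include medium blanks and protect a separate glutathione sample with N-ethylmaleimide. Pilot one donor in triplicate first, checking that spiked NADP+ and NADPH are recovered equally in both conditions.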